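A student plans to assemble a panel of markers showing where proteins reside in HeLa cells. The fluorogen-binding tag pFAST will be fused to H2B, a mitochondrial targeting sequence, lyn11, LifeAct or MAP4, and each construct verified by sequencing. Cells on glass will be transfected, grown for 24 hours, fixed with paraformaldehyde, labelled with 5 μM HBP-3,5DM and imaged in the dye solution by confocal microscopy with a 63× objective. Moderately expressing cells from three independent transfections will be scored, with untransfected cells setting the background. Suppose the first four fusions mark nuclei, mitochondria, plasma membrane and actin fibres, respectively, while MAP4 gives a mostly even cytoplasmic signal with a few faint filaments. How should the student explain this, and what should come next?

The fluorescence tells you where folded pFAST sits after fixation, which need not be where MAP4 sat in life. Free dye could add an even haze, but it would have to make your untransfected cells similarly bright, and the four crisp markers argue against that. Excess fusion protein could also hide filaments beneath an unbound pool, although that should mainly affect the brightest cells, and you are scoring moderate ones.

Fixation is the larger concern. MAP4 exchanges on microtubules within seconds, whereas paraformaldehyde acts over minutes and modifies the lysines that help it bind. The protein can therefore detach and become crosslinked in the cytosol. Microtubules themselves may also be partly lost, especially in cool fixative. Either would leave a haze with a few filaments while sparing your other markers. A fusion that never bound well would look much the same, but it would also be diffuse before fixation.

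The likeliest explanation is a fixation artefact, so I would keep the construct. Image it live at 37°C in 5 μM HBP-3,5DM, where I expect clear microtubules, then fix and revisit the same cells. Stain for tubulin too: an intact network indicates displaced MAP4, while a missing one indicates poor preservation. For the panel, use live images or try warm formaldehyde with a little glutaraldehyde in microtubule-stabilising buffer, quenching afterwards and checking that pFAST still labels. Redesign the fusion only if it is also diffuse live.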